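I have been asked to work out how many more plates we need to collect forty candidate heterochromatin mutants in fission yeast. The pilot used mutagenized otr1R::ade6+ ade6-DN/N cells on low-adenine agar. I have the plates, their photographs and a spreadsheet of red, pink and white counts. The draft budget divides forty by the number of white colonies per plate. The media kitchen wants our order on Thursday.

The ade6-DN/N in the genotype changes which column I need. With that deletion, clr4∆ is distinctly pink despite having no H3K9 methylation. The familiar near-white appearance belongs to ade6-m210 strains. Our whites could be chaperone or transcription mutants, or cells that have silenced a pigment gene such as ade5, so the draft may be budgeting for the wrong class.

I will grow the parent and an ade6-DN/N clr4∆ strain under the pilot conditions, even if that delays the order. The color evidence is qualitative and other labs' findings are mixed, so I need to see the shade myself. Then I will recount the pilot colonies that match the control, excluding reds and near-whites. The number of plates needed is forty divided by the matching colonies per plate.

That gives me forty candidates, of which an unknown fraction will be real. To budget for confirmed mutants, I would restreak a sample, test it by tlh RT-qPCR and H3K9me2 ChIP at dg and tlh, and divide the plate number by the fraction confirmed.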